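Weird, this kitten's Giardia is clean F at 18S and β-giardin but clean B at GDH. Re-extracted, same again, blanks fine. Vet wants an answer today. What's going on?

My best bet is a mixed F and B infection, with the GDH primers favouring B. Primer mismatches can let one template take over a PCR, so clean traces don't exclude a mixture, and re-extracting would give the same result. Both 18S and β-giardin can miss B, so their agreement doesn't outvote GDH.

Today I'd tell the vet: "Giardia confirmed, with cat-adapted assemblage F and probably also B, which can infect people. Manage as potentially zoonotic while we confirm." Treatment is the same either way, usually fenbendazole at 50 mg/kg daily for five days. Advise handwashing, daily litter changes, scalding the tray and washing the kitten's hindquarters on the last day, with extra care around young children or anyone immunocompromised.

Before ringing, spend half an hour excluding the next likeliest cause, a misleading database match. Some GenBank assemblage labels are wrong, so align your GDH read with established references for A to H. If it groups with F, the conflict disappears and you can report F, which poses low risk to people, with no A or B detected.

Compare it with your positive control and recent B samples too. Carryover is unlikely after a repeat with clean blanks, but B is variable enough that an exact match would be suspicious. In that case, repeat with fresh GDH reagents and a non-B control.

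To confirm a mixture, run a B-specific tpi PCR on both extracts in triplicate, since a minority template can drop out, and sequence the product. Finding B at a second locus would largely settle it. If that's negative, try different GDH primers, then deep sequence or clone the GDH and β-giardin products. I'd only consider recombination if those showed no mixture.

Ask for another stool sample before the first dose, as treatment may leave you nothing to type. It will also check for contamination of the original specimen, which re-extraction can't do.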